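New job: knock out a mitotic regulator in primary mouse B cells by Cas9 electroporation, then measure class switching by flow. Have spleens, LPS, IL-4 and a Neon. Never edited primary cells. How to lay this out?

I would activate the cells for a day, electroporate Cas9 RNPs, and read IgG1 against a division dye. Switching depends on division, so losing a mitotic regulator can lower it without any direct role in recombination.

- On day 0, isolate resting B cells by CD43 depletion and label with 5 µM CellTrace Violet. Culture at 0.5 to 1 million per ml in RPMI with 10% FBS, 50 µM 2-mercaptoethanol, 10 to 20 µg/ml LPS and 10 to 20 ng/ml IL-4.
- On day 1, complex about 20 pmol Cas9 with 50 pmol synthetic sgRNA per 10 µl tip for 15 minutes at room temperature. Wash the cells in PBS and use 300,000 to 500,000 per tip in Buffer R.
- Start near 1,550 V, 10 ms and three pulses, avoiding bubbles. Transfer straight into warm, antibiotic-free medium with LPS and IL-4.
- On days 3 and 4, stain for viability, CD19 and IgG1 with Fc block, and add counting beads. Controls often reach 15 to 35% IgG1 by day 4.

Spend the first spleen comparing 1,400 to 1,700 V with a guide against CD45, which lets you read knockout and survival by flow. Aim for at least 70% loss after three days.

For the real experiment, use two or three separate guides, a Rosa26 cutting control, an Aicda guide as the switching-defective control, and unpulsed cells. Repeat with at least three mice. Measure indels two days after the pulse and again at the end, with a blot if possible, because unedited cells can overtake the knockouts.

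Compare IgG1 within each division peak. Fewer divisions with normal switching per division means a proliferation defect, while less switching at matched divisions suggests a more direct role.

If the protein lingers, prime with anti-CD180, edit, and add LPS and IL-4 two days later. If the knockouts stop dividing altogether, partial knockdown or a titrated inhibitor will tell you more.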